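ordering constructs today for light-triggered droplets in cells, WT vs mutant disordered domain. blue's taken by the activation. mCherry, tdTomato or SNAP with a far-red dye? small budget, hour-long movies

Order mCherry. It's essentially monomeric, needs no dye, and is the standard tag in Cry2 optoDroplet constructs, so you'll have published behavior to compare with. Its 561 nm excitation also lets you find cells without triggering them.

Skip tdTomato, since its extra bulk and two linked fluorescent domains could shift the droplet threshold. SNAP with a far-red dye is more photostable and wins if you need fast imaging throughout or red for a second marker, but dye is a recurring cost and variable labeling complicates concentration comparisons.

An hour is fine for mCherry at low power with frames every 10 to 30 seconds. Go to every 2 seconds or so briefly if you want the onset, and run one movie without blue light to measure bleaching.

Keep tag position and linkers identical, and add a control lacking the disordered domain to today's order. Check Addgene first, as you may only need to synthesize the inserts. mCherry can itself promote condensation of some fusions, so confirm a subtle difference with a second tag later.

Measure each cell's brightness before activation and compare WT and mutant across matched levels with the same blue dose, because concentration strongly affects droplet formation. Keep the dishes in foil, and avoid white transmitted light while focusing, as it can activate them early.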